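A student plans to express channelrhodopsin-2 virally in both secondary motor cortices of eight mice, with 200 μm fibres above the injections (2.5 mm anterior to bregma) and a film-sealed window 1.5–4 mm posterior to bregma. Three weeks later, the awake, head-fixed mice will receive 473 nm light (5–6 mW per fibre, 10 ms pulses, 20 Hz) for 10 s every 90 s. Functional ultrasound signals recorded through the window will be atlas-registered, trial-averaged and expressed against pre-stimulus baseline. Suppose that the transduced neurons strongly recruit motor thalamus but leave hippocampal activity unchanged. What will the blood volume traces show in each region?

The stimulation period differs from baseline in light delivery as well as neural drive, and anything locked to the light will survive averaging. Blue light can dilate vessels without any opsin, so it is worth asking how much reaches the imaged tissue. At a 20% duty cycle, each fibre averages only 1–1.2 mW, and 473 nm light is mostly lost within roughly a millimetre of brain. Your window starts 4 mm behind the fibres, and the thalamus is deeper still. Direct dilation or warming might matter at the tips, but should be negligible in either region.

Motor cortex stimulation may also provoke movement that baseline lacks. With firm head fixation, this usually appears as abrupt, image-wide Doppler spikes, which can be identified and removed and are unlikely to resemble a smooth, localised response.

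Expect motor thalamic blood volume to rise bilaterally within about a second or two, peak or plateau during the train, and recover over roughly 10–20 s afterwards, well before the next trial. The hippocampal trace should stay near baseline. Take the thalamic signal from your most anterior planes, since the window covers mainly the caudal part of motor thalamus.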